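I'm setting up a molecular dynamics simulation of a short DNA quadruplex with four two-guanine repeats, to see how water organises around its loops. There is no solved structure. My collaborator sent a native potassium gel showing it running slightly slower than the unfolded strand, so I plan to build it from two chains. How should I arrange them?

Establish that there are two first. Loop topology alone can slow a two-tetrad monomer into that zone, although confirmed examples are scarce. Ask your collaborator for imino NMR, D2O exchange, melting and dilution data. A monomer should show several peaks above 12.0 ppm, immediate signal loss in D2O, no melting hysteresis, and relatively stronger peaks after tenfold dilution of DNA or potassium. Multimers tend to show shifts below 11.7 ppm, overnight protection and hysteresis. Concentrated NMR samples can contain multimers negligible on gels, so model the species present at your concentration of interest.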